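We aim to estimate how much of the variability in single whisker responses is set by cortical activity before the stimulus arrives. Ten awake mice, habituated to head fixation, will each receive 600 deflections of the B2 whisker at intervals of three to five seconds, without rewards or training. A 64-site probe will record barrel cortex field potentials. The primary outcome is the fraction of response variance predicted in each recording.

The predictors will be baseline-corrected onset level and a synchronization ratio whose numerator band is fitted per recording. Fixing it at 1–5 Hz, as is customary under anesthesia, could understate our outcome by roughly a third, probably because waking states differ across a much broader range.

From two seconds of prestimulus signal we will calculate power(a to b Hz) / power(1 to 50 Hz), with a set to 1, 2, 3 or 4 and b running from 5 to 45. The search is deliberately broad, since the best upper edge commonly lies in the twenties and can reach 40 Hz.

The targets will be two principal component weights describing the first 25 ms of the response relative to onset. A support vector machine will assign weight quintiles and return their means. Five-fold cross-validation within 70% of trials will determine the band.

The other 30% will provide variance explained for the fitted and conventional bands, reported with their limits. A claimed improvement must exceed two bootstrap standard errors, and shuffled trials must show no predictive power. We will use one site near layer 4, as additional sites are unlikely to improve prediction.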